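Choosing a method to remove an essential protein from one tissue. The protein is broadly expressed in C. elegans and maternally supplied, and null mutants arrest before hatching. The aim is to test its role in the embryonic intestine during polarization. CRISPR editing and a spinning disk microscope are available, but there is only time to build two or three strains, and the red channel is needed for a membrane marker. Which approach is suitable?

Use ZIF-1/ZF1 degradation, which removes maternal as well as zygotic protein and is well established in the embryonic intestine. Tissue-specific Cre or RNAi would leave the maternal protein behind.

First, insert ZF1::GFP at the endogenous locus, at an end shared by all isoforms, directly in zif-1(gk117). This viable background is essential because endogenous ZIF-1 would otherwise degrade the protein throughout the early soma. Check that homozygotes are healthy and the protein localizes normally. Second, make or request a strain carrying elt-2p::zif-1 and the red membrane marker, also in zif-1(gk117) and preferably integrated to avoid mosaicism. Cross these to make the third strain. If intestinal depletion is lethal, keep the driver balanced or on an array.

The elt-2 promoter comes on early in the E lineage, usually allowing depletion before polarization at E16. Mothers must be homozygous for the tagged allele so that all maternal protein is degradable. On the spinning disk, confirm that intestinal GFP is gone by late E8 to early E16 while neighboring tissues retain it, using embryos without the driver as controls.

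If a functional GFP allele already exists, an intestinal anti-GFP nanobody::ZIF-1 fusion saves an edit and needs no zif-1 mutation. Auxin-inducible degradation is better for timed depletion in larvae, but the eggshell makes delivery to embryos less straightforward.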